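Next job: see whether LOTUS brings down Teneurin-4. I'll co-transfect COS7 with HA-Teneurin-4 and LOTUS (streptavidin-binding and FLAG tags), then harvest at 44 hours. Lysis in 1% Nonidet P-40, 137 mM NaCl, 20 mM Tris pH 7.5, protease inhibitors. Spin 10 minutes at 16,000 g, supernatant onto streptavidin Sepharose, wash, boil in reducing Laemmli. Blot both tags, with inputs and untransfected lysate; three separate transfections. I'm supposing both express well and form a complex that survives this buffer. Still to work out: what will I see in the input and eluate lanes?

Let's imagine we got a convincing HA band and it misled us. Which step would our controls miss? Untransfected lysate contains no HA-Teneurin-4, so it can't tell us whether that protein sticks to the resin by itself. A large, overexpressed membrane protein can do so, particularly if aggregated.

To fool us, though, that background would have to rival the specific recovery. We have cleared the lysate, we have 1% detergent and physiological salt, and Teneurin-4 carries no streptavidin-binding tag. With a stable complex and proper washing, we'd expect sticking to give a faint band at most. A Teneurin-4-only transfection would document that for a sceptical reader, but the prediction stays the same.

So in the co-transfected input we should see FLAG-LOTUS at roughly 70 to 90 kDa and HA-Teneurin-4 at roughly 300 kDa or above, which calls for a low-percentage gel and a thorough transfer. In the eluate we should see strongly enriched LOTUS and a clear Teneurin-4 band, probably representing a smaller fraction of its input. They run separately because boiling in Laemmli breaks the complex. Untransfected input and eluate should lack both bands. We'd read that as LOTUS bringing down Teneurin-4, directly or through a partner.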